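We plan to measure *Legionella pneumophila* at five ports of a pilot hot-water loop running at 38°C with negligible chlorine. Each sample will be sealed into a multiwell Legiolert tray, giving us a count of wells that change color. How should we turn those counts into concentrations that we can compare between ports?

Confirm randomly selected positive wells from each port by *L. pneumophila* qPCR before converting its counts. The reason follows from the conversion itself.

With randomly dispersed organisms at concentration c, a well holding sample volume v receives none with probability exp(−cv). For equal wells, a positive fraction p therefore gives c = −ln(1 − p)/v. Tray tables extend this to unequal wells.

Now let a well without the target turn positive with probability f, whatever the cause. Then 1 − p = (1 − f)exp(−cv), and

apparent concentration = c − ln(1 − f)/v.

As f approaches one, the tray saturates however small c is. Counts alone cannot separate the terms.

Nor can f be borrowed from a neighboring port. False positives can dominate one location while another reads truly. This is known from only one port on a copper-silver-treated PVC loop, so test for it in yours.

1. Save every port's initial trays, and later ones that are saturated, surprising or decisive.
2. Run qPCR on five to ten random positive wells per tray. If most positives lack the target, the chance of drawing five that all contain it is below (1/2)⁵, about 3%. This exposes dominant false positives but supplies no corrected concentration.
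3. Include an aliquot spiked with *L. pneumophila*. If it fails, dilute or purify the contents and repeat.
4. For an optional independent comparison, collect 1 L and concentrate 850 mL on a 0.45 µm filter. Use this for qPCR, which also detects dead cells, and for buffered charcoal yeast extract plates, with and without heating at 50°C for 30 minutes. Incubate for 5 days at 36°C.

Where wells consistently confirm, convert the counts, spot-check, and recheck when conditions change. Where they fail despite anamplifying spike, do not infer absence. Keep confirming, and compare that port using plates and confirmed results.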